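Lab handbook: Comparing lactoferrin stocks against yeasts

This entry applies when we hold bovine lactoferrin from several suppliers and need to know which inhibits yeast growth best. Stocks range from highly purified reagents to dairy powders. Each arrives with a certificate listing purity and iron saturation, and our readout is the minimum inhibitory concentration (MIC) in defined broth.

1. Run SDS-PAGE at 2 and 100 μg per lane, because overloading exposes minor fragments. Intact protein may be roughly 16-fold weaker than fragment-rich powder with similar free iron-binding capacity.
2. Make untreated, iron-depleted and iron-loaded portions of every stock, so that source and iron vary independently.
3. Remeasure protein and iron, since dialysis dilutes samples, and assay everything together.
4. Compare within stocks for the iron effect and between depleted stocks for the source effect. Loading can abolish activity even though depletion cannot close the gap.
5. Test size fractions before crediting fragments, because that link is only correlational.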